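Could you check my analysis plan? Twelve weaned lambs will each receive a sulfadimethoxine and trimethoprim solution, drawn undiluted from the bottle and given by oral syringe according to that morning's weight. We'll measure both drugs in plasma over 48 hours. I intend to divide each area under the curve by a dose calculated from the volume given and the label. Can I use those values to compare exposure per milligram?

Differences in body size would be most people's concern, but dosing to a same-day weight handles them. I paused instead over taking two doses from one stated composition, which holds only if nothing separates the ingredients before they are swallowed.

When this kind of product is made into aqueous stock and pumped to troughs, trimethoprim can dwindle to some 5% of target, probably by precipitating, while sulfadimethoxine arrives almost in full. Dividing by the nominal dose would then understate exposure per milligram. That loss takes place between bottle and trough, however, and your solution goes straight from bottle to mouth.

Go ahead as planned. Multiply the volume given by each labelled concentration, divide by body weight, and normalise each area to that dose. The labelled ratio is valid for direct dosing.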